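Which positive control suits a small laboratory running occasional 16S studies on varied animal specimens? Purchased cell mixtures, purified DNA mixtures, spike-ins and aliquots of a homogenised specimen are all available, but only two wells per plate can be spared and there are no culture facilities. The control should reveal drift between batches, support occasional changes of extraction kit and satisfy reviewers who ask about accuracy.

Use one well for a purchased whole-cell mixture and the other for an aliquot of homogenised specimen, taking both through extraction on every plate.

The cell mixture has a known composition, which answers reviewers, and exposes lysis differences between kits. Choose one containing both tough Gram-positives and easily lysed Gram-negatives, such as the ZymoBIOMICS Microbial Community Standard, and compare results with its expected 16S proportions. The specimen reveals drift in a realistic matrix, with inhibitors and rarer taxa. Thoroughly mix a large batch of your commonest specimen type and freeze 50 to 100 single-use aliquots at -80°C.

Extract each control three to five times initially to establish normal variation, then track yield and Bray-Curtis distance from that baseline. When changing kits, run both controls in triplicate with each kit, plus a few specimens of each type you handle. Add a second supplier's cell mixture on those occasions, since a product can have its own skew: ATCC's 20-strain mix can give far too much Bacillus even with good kits. If every kit badly distorts one mixture in the same way but recovers the other, report both and rank kits on the one they recover. Overlap old and new control lots before either runs out.

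Purified DNA is better for troubleshooting, since it separates PCR and sequencing problems from extraction problems, but it needn't occupy a routine well. Spike-ins are worthwhile when you need absolute abundance. For low-biomass studies, dilute the cell mixture to resemble the specimens.

If those two wells must also cover your negative control, keep an extraction blank and the cell mixture, and save the homogenate for kit changes.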